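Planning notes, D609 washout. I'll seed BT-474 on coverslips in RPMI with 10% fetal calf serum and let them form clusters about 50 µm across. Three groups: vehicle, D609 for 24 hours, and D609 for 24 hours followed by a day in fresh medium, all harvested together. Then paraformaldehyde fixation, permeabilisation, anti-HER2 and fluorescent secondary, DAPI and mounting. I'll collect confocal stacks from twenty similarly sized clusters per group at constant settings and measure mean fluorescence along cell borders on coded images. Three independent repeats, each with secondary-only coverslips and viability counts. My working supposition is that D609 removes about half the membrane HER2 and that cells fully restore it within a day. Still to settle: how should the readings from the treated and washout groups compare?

The first thing I'd consider is whether antibody reaches the inner cells. BT-474 cells grow tightly packed and carry a great deal of HER2, so outer cells could capture antibody before it diffuses inward. To distort your comparison, though, a substantial share of the measured borders would have to be underlabelled, and to different degrees between groups. An adherent cluster 50 µm across is only about three or four cells wide and probably a few deep at most. After permeabilisation, with ample antibody and a normal incubation, access should be adequate. Matching cluster sizes also evens out modest depth effects, and your stacks will reveal any bright rim with a dim core.

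The other question is whether border fluorescence represents membrane HER2. Permeabilisation exposes internalised receptor, and vesicles within a few hundred nanometres of the membrane will blend into the border signal. Much of the removed receptor would have to stay in that thin zone to hide a twofold loss. Over 24 hours, it is more likely to move deeper into the cell or be degraded, so I'd expect only slight underestimation of the drop. Use a narrow, consistent border width, and set the exposure so that the bright vehicle samples don't saturate.

Neither concern is likely to change the comparison. If your supposition holds, after subtracting the secondary-only background, the treated group should read about 50% of vehicle and the washout group about 100%, making washout roughly twice as bright as treated. Start the washout group's treatment a day earlier so that all cultures are the same age at harvest. With comparable viability, a washout reading that stays clearly below vehicle would indicate incomplete recovery within that day.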